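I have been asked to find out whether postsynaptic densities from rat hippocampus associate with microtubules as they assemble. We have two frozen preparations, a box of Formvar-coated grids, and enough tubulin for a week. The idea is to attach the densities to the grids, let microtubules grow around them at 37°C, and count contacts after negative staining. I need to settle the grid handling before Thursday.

Ordinarily I would block on ice and go straight to tubulin, but film blocked only in the cold can still hold microtubules at 37°C, creating chance contacts. Warming may uncover sticky sites, though that is unproven, and warm buffer alone would not cover them. So after cold blocking, and before tubulin, I will block again for 15 minutes at 37°C in 10% goat serum with protease inhibitors at 1:100. The evidence is mostly qualitative, so I will first check that twice-blocked grids without densities stay nearly bare while unblocked ones collect microtubules.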